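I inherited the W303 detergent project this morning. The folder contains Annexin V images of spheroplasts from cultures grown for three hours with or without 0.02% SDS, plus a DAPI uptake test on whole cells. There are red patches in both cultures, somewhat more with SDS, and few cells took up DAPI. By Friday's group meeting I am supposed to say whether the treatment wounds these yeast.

Those control patches are probably bud scars, which expose phosphatidylserine without injury. That isn't firmly established, so I'll check while repeating the staining with Calcofluor white added. I'll ignore patches on chitin rings, keep those on chitin spots, where wounds lie, and compare the fractions of cells with any patch outside scars.

I can't trust low DAPI either, since calcium-dependent resealing seems to outrun the dye. I'll test whole cells for 15 minutes with and without SDS, each with and without 20 mM EGTA. Heavy uptake only with both would support repaired wounds.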